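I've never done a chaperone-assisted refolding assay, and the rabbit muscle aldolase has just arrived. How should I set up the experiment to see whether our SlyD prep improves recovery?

Unfold the aldolase, dilute it into buffer with and without SlyD, and compare the activity recovered. If it came as an ammonium sulfate suspension, desalt it first. Unfold at 25 µM subunits (about 1 mg/mL) in buffered 6 M guanidinium chloride with 5 mM DTT for an hour at room temperature.

Dilute 100-fold, mixing rapidly, into 50 mM HEPES pH 7.5, 100 mM KCl, 2 mM DTT and 1 mM EDTA at 25 °C, already containing 0, 1, 2.5, 5, 10 or 20 µM SlyD. Use low-binding tubes in triplicate, with equal amounts of SlyD storage buffer. The EDTA matters because nickel inhibits SlyD's isomerase activity.

At 5, 15, 30, 60 and 180 minutes, dilute aliquots 20-fold into 2 mM fructose 1,6-bisphosphate, 0.2 mM NADH and excess triosephosphate isomerase and glycerol 3-phosphate dehydrogenase. Follow the fall at 340 nm. In case carried-over SlyD delays tetramer assembly, record one 20 µM sample for 30 minutes, and if it speeds up, use each trace's steepest linear segment.

Express recovery against native aldolase kept with the same SlyD and residual guanidinium. Include SlyD alone to catch contaminating activity, and BSA in its place to reveal nonspecific protection.

Run a pilot without SlyD first, aiming for 10 to 30% recovery. If it is much higher, raise the temperature or aldolase concentration to leave room for improvement.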